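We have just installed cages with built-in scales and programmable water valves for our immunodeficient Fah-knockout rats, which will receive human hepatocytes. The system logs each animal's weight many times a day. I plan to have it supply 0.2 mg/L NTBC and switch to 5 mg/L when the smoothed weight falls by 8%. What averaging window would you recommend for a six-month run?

Drive the valves from the clock. No averaging window will make weight a dependable measure of liver damage in these rats, and 0.2 mg/L can kill while the controller waits.

Program a repeating loop of 168 hours at 0.2 mg/L and 96 hours at 5 mg/L, starting one week before grafting. Allow no overruns, since nine-day exposures can be fatal to about half. Let weight alarms prompt examination and earlier rescue only. These timings are not widely validated, so run several loops in untransplanted animals first, assessing survival, transaminases, and fibrosis.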